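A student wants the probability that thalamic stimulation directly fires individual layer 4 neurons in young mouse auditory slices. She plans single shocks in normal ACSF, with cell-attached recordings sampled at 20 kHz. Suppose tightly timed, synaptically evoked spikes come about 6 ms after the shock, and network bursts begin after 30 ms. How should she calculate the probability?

Counting responses in normal ACSF overstates direct firing when slow imaging merges early spikes with network bursts. Here, however, each spike is timed electrically, and the early ones precede the burst by more than 20 ms. A burst cannot cause a spike that comes before it.

Each trial therefore gives a clean success or failure. If k of n trials contain a spike within 10 ms, with jitter under 1 ms across trials, the estimated probability is k/n. She should keep normal ACSF and use that ratio.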